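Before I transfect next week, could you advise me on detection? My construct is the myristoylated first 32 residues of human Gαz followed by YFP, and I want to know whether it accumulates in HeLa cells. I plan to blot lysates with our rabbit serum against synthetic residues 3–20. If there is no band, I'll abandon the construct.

Probe with anti-GFP first, since the distant tag measures total fusion protein. Gly2-dependent acylation hides intact Plasmodium calpain–YFP fragments from one serum against their unmodified N terminus. Your serum may or may not share that weakness, so its silence would not establish absence or cleavage.

Run a G2A version beside wild type, then strip the GFP blot and reprobe with your serum. A clearly smaller serum-to-tag ratio for wild type shows undercounting. Keep the construct if anti-GFP finds it at the expected size, even with a blank serum lane.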